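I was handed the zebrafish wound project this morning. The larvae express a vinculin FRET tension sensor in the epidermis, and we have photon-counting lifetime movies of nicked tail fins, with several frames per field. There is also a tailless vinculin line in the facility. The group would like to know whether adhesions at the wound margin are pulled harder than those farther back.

Before anything else, I need to find out whether the tailless line really marks low force in this fin. I expect it to show more FRET, and hence a shorter donor lifetime, as most truncated controls do, even in embryos. But nesprin-2G and NEMP1 controls can read longer than their sensors in mouse embryos. That rests on one laboratory and has no proven cause, so I can't predict my case or borrow a correction.

I'll check that tailless vinculin sits where the sensor sits, then compare their means. Equal spreads wouldn't worry me. I'll image it at the margin and farther back, because a shift shared with the sensor would suggest an artefact. I also need donor-only fish, which should read longest. They give me E = 1 − τ(sensor)/τ(donor-only), although zero FRET says nothing about where zero force lies.

Next, the full-length sensor has to respond to force. A Rho-kinase inhibitor should shorten its lifetime against vehicle. I'll stretch fins too and test both mean and variance, since pulling might only widen the distribution.

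All this depends on clean lifetimes. Fast autofluorescence in damaged skin could make the margin look slack if I averaged the components. I'll fit each entire field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood, dropping to one exponential if two aren't supported. Then I'll pool each segmented adhesion across frames, sacrificing quick dynamics, and fit only A, B and τsignal. I'll scan the window's end and let one goodness-of-fit rule trim it, because late background inflates lifetimes.

My answer will be margin versus distant τsignal in the same sensor, with each larva as a replicate. Tailless earns the name baseline only if it is properly localised, regionally steady, shorter-lived, and approached by the relaxed sensor, even partway. If it reads longer, I won't conclude compression or a broken probe.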